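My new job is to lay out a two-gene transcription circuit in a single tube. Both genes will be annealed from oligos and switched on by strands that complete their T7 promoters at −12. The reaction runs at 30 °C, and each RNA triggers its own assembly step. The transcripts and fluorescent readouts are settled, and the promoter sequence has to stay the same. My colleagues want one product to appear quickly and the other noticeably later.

Cutting the polymerase is tempting, but it would slow both genes. I need something that acts on one, and the strand I split gives me that. Although the enzyme reads the template strand, a template nick at −12 leaves transcription near normal. Breaking the non-template strand is what slows it, making responses take roughly twice as long.

For the early gene, I will run one non-template oligo through the docking arm, promoter and transcribed region. Its partner will stop with its 3′ end at −12, and the activator will fill in the remaining template bases while gripping the arm. For the late gene, I will keep the template whole and let the activator finish the non-template side. Each activator goes in at one equivalent or more.

I trust the order more than the ratio, since the evidence is indirect and narrow. So I will try each transcript in both layouts with one enzyme batch, including intact and no-activator controls. Onset delays and half-response times will show whether the separation is enough. Overnight endpoints might look identical.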